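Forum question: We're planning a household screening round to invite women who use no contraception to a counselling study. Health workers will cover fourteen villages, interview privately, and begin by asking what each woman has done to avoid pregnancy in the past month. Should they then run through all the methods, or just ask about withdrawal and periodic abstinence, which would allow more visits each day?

Best answer: You are defining a group by the absence of a report. Such groups collect people who simply didn't mention something, probably because it seemed too long ago, too occasional or too personal.

With the shorter screen, a woman who passes over her implant would be enrolled as a nonuser. If she mentioned it at follow-up, you would credit counselling with a method she already had.

Run through them all. Naming methods can bring out substantial modern use, and implant and injectable reports double in some places. Modern gains can rival traditional ones when every method is counted, and typically exceed them when women are classed by their most effective method, so the short screen could miss most of the users who go undetected by your opening question. Results from other teams are mixed, so check the yield in your first few villages.

Describe every method not volunteered, including condoms, emergency contraception and lactational amenorrhea, using the same month throughout. Record spontaneous and prompted answers separately. Ask for dates when an implant or injection emerges, and compare health workers' yields. Decide eligibility only after the list, and repeat the identical questions at follow-up.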